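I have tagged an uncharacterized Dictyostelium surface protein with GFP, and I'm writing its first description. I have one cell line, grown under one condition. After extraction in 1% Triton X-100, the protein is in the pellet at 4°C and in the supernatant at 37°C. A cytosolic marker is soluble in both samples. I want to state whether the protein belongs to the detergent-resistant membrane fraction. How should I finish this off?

Proteins in detergent-resistant membranes generally withstand cold Triton and dissolve in warm Triton, whether their association is strong or fairly weak. That becomes a problem when you compare strength between strains or treatments, because different strengths can give identical blots, and an intermediate temperature is needed to separate them. You have a single line and a yes-or-no question, which is what the standard pair of temperatures answers well.

Go ahead with your present design. Confirm the pattern in three independent cultures, loading equal cell equivalents of pellet and supernatant. Show the cytosolic marker alongside, since its release argues against unbroken cells in the pellet. Include the warm lanes too, because dissolving at 37°C argues against aggregation or cytoskeletal binding. Add a fluorescence image to document the membrane localization.

You can then write that the protein associates with detergent-resistant membranes. Keep to that phrase, as extraction is only indirect evidence about rafts in a living cell.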